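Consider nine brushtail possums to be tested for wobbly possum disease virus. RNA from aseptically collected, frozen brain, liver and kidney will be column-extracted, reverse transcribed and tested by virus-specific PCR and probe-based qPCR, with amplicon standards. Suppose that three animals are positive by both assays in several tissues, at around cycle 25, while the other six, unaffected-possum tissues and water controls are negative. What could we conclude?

Reverse transcription copies viral RNA into DNA, which PCR amplifies if the primers find their target. The qPCR probe adds a further requirement for the correct sequence, and the cycle at which fluorescence crosses the threshold reflects the starting amount. Cycle 25 typically represents thousands to tens of thousands of copies per reaction, a rough figure that the standards will refine.

Because these assays are so sensitive, we should consider whether RNA from another sample, or amplicon from the standards, could have produced the positives. Trace carryover usually gives late, scattered signals, often in the mid-thirties, and cycle 25 represents roughly a thousand times more template than that. Heavier contamination is possible, but it would have to reach several tissues from the same three animals, register in both assays, and spare all six other possums, the unaffected tissues and the water controls. With aseptic collection and that clean pattern, carryover is not a credible explanation.

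We can conclude that three of the nine possums were infected with wobbly possum disease virus, with substantial viral RNA in several organs, consistent with systemic infection. The other six had no detectable viral RNA in the tissues tested. The standards allow us to report copies per reaction for each positive tissue, and clinical signs and histology would establish how far those infections had produced disease.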